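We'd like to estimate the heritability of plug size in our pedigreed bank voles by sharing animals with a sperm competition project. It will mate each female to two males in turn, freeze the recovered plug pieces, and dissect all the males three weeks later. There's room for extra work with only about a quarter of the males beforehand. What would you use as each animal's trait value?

A pedigree analysis needs every value to belong to one individual, whereas your specimens will be made jointly. Once two contributions have hardened in contact, the line along which they separate depends on their mechanical strength and may have little to do with their origin.

With bank voles, second-male protein can sit alongside first-male protein in the cervical piece, so that the rear piece is an incomplete second plug. A male's score would depend on his mating order and his rival, which could hide real resemblance between relatives.

Regard individual masses from such plugs as unobtainable, however tidy the pieces, and report how many are missing for that reason. Instead, spend your spare capacity on single matings for a quarter of the males, each after at least a week's rest. At dissection, weigh everyone's seminal vesicles, allowing similar recovery time since the last mating. If vesicle mass predicts single-male plug mass in the subset, use it throughout, labelled as a proxy. If it doesn't, only the single matings supply usable plug sizes.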